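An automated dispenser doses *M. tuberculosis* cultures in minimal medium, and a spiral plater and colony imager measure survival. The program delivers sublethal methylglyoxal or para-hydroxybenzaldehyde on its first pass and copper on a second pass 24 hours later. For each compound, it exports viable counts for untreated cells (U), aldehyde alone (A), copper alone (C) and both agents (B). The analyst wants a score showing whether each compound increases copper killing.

Each count reflects the cells' state when copper arrived, which depends on the aldehyde's lead time, t. Copper survival is B/A with aldehyde and C/U without it. Their log ratio is therefore

I(t) = log10(B/A) − log10(C/U),

with negative values meaning sensitization.

This program measures only I(24), which does not determine even the sign of I(0). Methylglyoxal sensitizes at zero lead but protects after pretreatment. Para-hydroxybenzaldehyde sensitizes at 24 hours but apparently protects at zero. Program both schedules with time-matched controls, and report both scores. Repeat independently, since the protective effects remain unquantified.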